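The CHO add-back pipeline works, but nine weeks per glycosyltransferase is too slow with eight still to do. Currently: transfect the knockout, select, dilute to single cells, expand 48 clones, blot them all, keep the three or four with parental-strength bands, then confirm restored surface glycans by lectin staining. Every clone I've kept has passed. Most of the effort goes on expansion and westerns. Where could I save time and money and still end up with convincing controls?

I'd stop cloning and use stable pools. Every clone you've kept has rescued, so the constructs are behaving, and a pool averages out the clonal variation that currently makes you keep three or four. Expect about three to four weeks per gene, with several running in parallel.

1. Put each cDNA behind a modest promoter such as PGK, with an IRES-linked fluorescent marker. Heavy overexpression can mislocalize Golgi enzymes, and an IRES leaves the protein untagged.
2. Use a piggyBac or Sleeping Beauty vector, which gives far more expressing cells than random integration. Start at about 3:1 donor to transposase plasmid for piggyBac, and transfect empty vector alongside.
3. Start selection at 48 hours and continue for 7 to 14 days, until untransfected cells are dead.
4. Stain with lectin first, comparing parental, knockout, empty-vector and rescued cells by flow. A single peak at the parental level means you can move on.
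5. If the pool is mixed, bulk sort 50,000 or more cells with low to moderate marker expression. Sorting on the marker keeps lectin staining an independent test of rescue.
6. Run one western per gene, comparing the pool with parental cells, since lectin binding can look normal despite considerable overexpression. Freeze early and restain around key experiments.

Before recloning anything, lectin stain a selected pool from your current method. If most cells are rescued, your existing vectors may be enough. Comparing that pool with finished clones for the same gene also validates the shortcut.

For the genes central to your conclusions, make two independent pools and add a catalytically dead version, which shows that rescue requires enzyme activity.

Keep cloning for any gene whose pool drifts or whose phenotype is sensitive to dose. Even then, sort single cells, screen by lectin in 96-well plates, and expand and blot only the best six.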